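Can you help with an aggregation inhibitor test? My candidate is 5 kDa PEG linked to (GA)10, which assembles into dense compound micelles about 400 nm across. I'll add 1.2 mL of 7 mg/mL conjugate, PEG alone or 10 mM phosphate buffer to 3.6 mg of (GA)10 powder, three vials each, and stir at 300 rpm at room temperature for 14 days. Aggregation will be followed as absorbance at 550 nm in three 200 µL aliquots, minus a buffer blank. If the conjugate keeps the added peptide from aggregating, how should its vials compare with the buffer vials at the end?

Let's start with what each ingredient does to the light. Nothing here absorbs appreciably at 550 nm, so we are measuring scattering. Phosphate contributes essentially none, and dissolved 5 kDa PEG very little. Aggregated (GA)10 scatters, which is the signal we want.

Now we add the conjugate. Besides being our inhibitor, it is a suspension of dense particles about 400 nm across, close to the wavelength of the light. At 7 mg/mL, we have 8.4 mg of it per vial against 3.6 mg of peptide. Could its scattering rival that of the aggregates? We would roughly expect a visibly milky suspension with an absorbance of order one or more, depending on hydration and path length. A buffer blank removes none of that. If the micelles work by taking up peptide, they may also grow and scatter more, so even subtracting a conjugate-only reading is an imperfect correction.

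Then we consider stirring and pipetting. The peptide starts as a powder, and any undissolved grains or coarse aggregates can settle, stick to the vial or escape the pipette tip. Those lower the reading in the buffer vials, whereas material held in fine suspension is sampled well. The size of this effect is less certain, but it also works against a successful inhibitor.

So we should not expect the conjugate vials to read lower. Even with complete inhibition, they will probably be as turbid as the buffer vials or more so, and this comparison cannot tell us whether the candidate works. We should add peptide-free conjugate vials stirred for the same 14 days and read everything at day zero, diluting into the linear range if needed. To decide on inhibition, we should measure where the added peptide ends up, for example by HPLC of fractions separated under conditions that leave micelles suspended, and check for fibrils by electron microscopy.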